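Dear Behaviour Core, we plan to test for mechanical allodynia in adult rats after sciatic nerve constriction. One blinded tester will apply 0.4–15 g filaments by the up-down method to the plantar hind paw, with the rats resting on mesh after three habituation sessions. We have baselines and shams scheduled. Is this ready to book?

Stress from unfamiliar enclosures is the usual worry, but your habituation covers it.

We also check any fixed stimulus range, since too weak an input makes a responsive target seem indifferent. Some embryonic neurons, for example, appear to ignore a guidance protein at the dose that repels their neighbours, yet respond to five times more. Your filaments would have that problem on the chin of a feeding rat, where thresholds average 16–32 g. There we go to 40 g, and watch for a rise on the uninjured side masquerading as hypersensitivity.

That problem arises from moving the series to a less responsive target. You are testing resting hind paws, for which it was designed, and allodynic thresholds fall well within it. Keep your 15 g cut-off and book as planned.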